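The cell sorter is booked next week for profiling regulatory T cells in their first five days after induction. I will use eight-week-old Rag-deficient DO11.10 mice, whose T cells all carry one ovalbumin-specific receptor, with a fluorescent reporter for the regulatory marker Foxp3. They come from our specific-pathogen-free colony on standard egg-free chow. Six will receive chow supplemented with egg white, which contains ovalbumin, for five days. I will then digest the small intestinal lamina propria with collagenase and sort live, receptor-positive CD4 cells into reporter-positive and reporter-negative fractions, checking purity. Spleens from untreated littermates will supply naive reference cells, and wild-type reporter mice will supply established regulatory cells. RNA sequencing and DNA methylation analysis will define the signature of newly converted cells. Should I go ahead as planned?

A Foxp3 reporter shows that a cell expresses the gene, without showing when it began. Calling the sorted cells new therefore requires an intestine nearly free of them before feeding, yet the untreated littermates supply only spleen. Could the two tissues differ? Rag deficiency fixes the receptor, but does not stop it cross-reacting with chow or bacteria in a tissue that favors regulatory conversion.

Deduction stops at that suspicion, and the rest comes from a small body of experimental data on the strain. Animals never given ovalbumin can carry intestinal regulatory cells at or above wild-type frequencies, with none in the thymus and few in the spleen. The responsible antigen is unknown, and findings are mixed between facilities. Methylation would not reliably identify these older cells within a mixed sample.

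Hold the egg white until you have digested lamina propria from a few untreated littermates and counted receptor-positive, reporter-positive cells. If there are almost none, run the study. If they are plentiful, switch to transferring naive reporter-negative cells into congenically marked hosts. Contamination is a real risk here, though far from certain.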